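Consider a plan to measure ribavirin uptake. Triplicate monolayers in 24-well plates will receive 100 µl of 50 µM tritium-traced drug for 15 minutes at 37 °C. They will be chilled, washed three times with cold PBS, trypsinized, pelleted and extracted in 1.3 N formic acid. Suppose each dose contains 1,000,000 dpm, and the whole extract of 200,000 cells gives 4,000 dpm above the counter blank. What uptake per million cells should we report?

The tracer mixes with unlabelled ribavirin, so each count represents a fixed amount of drug. Nucleoside transporters carry it into the cells, where phosphorylation traps much of it, and chilling slows its escape during washing. Our 100 µl dose at 50 µM contains 5,000 pmol, giving 200 dpm per pmol.

Since we recover only 0.4% of the dose, we might wonder whether leftover medium explains the signal. That would require 0.4 µl of undiluted labelling solution to reach the extract. If we assume roughly 10 µl remains after each aspiration and each wash is 0.5 ml, three washes reduce 100,000 residual dpm to about 1 dpm. Even tenfold dilution per wash would leave only about 100 dpm, and pelleting removes more. Ribavirin is also very hydrophilic, with little tendency to stick to membranes or plastic, so carryover is negligible.

Our 4,000 dpm therefore represents 20 pmol in 200,000 cells. We should report 100 pmol of ribavirin, including its metabolites, per million cells in 15 minutes.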